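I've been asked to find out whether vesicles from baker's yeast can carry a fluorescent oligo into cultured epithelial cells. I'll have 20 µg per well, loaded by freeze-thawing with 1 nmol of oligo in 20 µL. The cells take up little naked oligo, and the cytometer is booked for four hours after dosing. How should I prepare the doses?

My instinct is to clean them up, which would stake everything on a tiny quantity surviving a wash. Washes remove whatever is poorly retained, wanted or not. Bacillus on seedling roots comes to mind: rinsing strips off the thick growth of clumping strains, and good colonizers get undercounted. If my loaded vesicles went out with the waste, I'd wrongly write off yeast as a source.

For mammalian preps of around 15 µg, one ultracentrifugation can erase almost all vesicle-associated oligo signal, probably by losing the vesicles. I can only suspect the same of yeast. Before adopting a spin, I'd capture samples on latex beads before and after it, checking that oligo alone leaves the beads dark. Good recovery should preserve their brightness.

Meanwhile, each well gets the complete loading mixture in a final 250 µL. Controls get identical buffer and 4 µM oligo without vesicles, and I'll report the fluorescence above theirs.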